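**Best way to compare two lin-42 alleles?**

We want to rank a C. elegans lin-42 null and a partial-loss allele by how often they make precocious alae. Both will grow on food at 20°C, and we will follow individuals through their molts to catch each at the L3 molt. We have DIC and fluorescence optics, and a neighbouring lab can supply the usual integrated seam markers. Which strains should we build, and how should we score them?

**Best answer**

The usual concern would be that the alleles develop at different speeds, but following each animal's molts already solves that.

The open question is whether to add something to the tissue merely to see it better. Whatever you add can alter how the tissue works, and giving it to both groups doesn't guarantee that their difference survives. A fission yeast shape mutant illustrates this: the actin label Lifeact-GFP partly repairs its shape, probably by changing actin dynamics, so even untreated cells start out partly rescued.

For you, a seam marker could make the null seem mild, flattening or even reversing the ranking. Integrated scm::gfp takes lin-42 nulls from virtually always having precocious alae to hardly ever having them. The mlt-10::gfp reporter also suppresses strongly, although elt-5::his-24::mCherry does not. Whether your weaker allele responds likewise would need its own test.

So build nothing yet, because DIC shows alae in the unmarked stocks. Record absent, partial and complete alae separately, as alleles with similar overall penetrance can differ greatly in completeness. About 100 animals per allele will place a middling fraction within ten percentage points, and early arrest means plating over 400 null eggs. If you later want a marker, start with elt-5, and score each allele with and without it before pooling any numbers.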